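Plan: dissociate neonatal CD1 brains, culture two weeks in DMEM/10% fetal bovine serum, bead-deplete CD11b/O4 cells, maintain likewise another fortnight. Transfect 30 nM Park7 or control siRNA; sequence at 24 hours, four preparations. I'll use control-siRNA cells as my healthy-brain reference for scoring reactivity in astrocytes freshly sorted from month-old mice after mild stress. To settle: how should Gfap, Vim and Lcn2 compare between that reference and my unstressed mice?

The main difficulty is what your reference cells will have become after four weeks in 10% serum. Healthy astrocytes live behind the blood-brain barrier, largely shielded from serum proteins. Dissociation, serum and growth on plastic push them towards a proliferative, reactive-like state, and their neonatal origin adds immature features such as high Vim. Removing CD11b and O4 cells improves purity without reversing this, and control siRNA only controls for transfection. The shift is likely to exceed anything mild stress produces.

Sorting can also activate the astrocytes from your mice, but a quick, cold preparation mainly affects immediate early genes and is unlikely to close that gap.

Expect Gfap, Vim and Lcn2 all to be higher in the control-siRNA cultures than in your unstressed mice, roughly severalfold or more, with Lcn2 the most variable in size. Against that reference, both unstressed and stressed mice could score as less reactive than "healthy", concealing a real response. Use astrocytes from unstressed, age-matched and sex-matched mice, sorted alongside from the same brain region, as your baseline. Keep the control-siRNA cells for assessing Park7 knockdown within the cultures.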